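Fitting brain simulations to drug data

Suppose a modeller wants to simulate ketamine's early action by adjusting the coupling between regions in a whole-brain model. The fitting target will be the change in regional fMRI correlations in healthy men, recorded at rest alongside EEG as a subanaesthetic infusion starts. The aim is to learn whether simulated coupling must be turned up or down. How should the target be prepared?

The direction of such data depends on cleaning. Changes are chiefly increases after tissue or physiological regression and chiefly decreases after independent component analysis (ICA) denoising, and neither is guaranteed to be the neural truth. A fitted parameter inherits that choice.

Prepare three targets from the same scans: without ICA, with ICA noise regressors, and with equally many phase-randomised substitutes, each correlating below 0.1 with its original. Keep other processing fixed and fit each target. If the coupling changes agree, report their direction. Otherwise, present all three fits as conditional on the clean-up.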